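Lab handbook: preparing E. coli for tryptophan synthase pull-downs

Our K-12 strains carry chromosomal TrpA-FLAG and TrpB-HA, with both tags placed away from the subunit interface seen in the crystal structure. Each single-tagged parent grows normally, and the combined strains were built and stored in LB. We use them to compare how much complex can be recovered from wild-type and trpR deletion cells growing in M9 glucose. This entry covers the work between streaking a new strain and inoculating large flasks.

Most people would inoculate the flasks straight away, trusting the healthy parents and the structure. However, two tolerated tags can together disable an enzyme assembly, and LB would hide this by supplying tryptophan. In budding yeast, C-terminal tags on Arg2 and Arg5,6 can jointly cause auxotrophy even though cleavage should leave Arg2's binding partner untagged. That evidence comes from plates in one strain background, and the mechanism is inferred. Many pairs work, so test ours directly.

1. Collect the untagged strain, both singles and the double in the wild-type and trpR backgrounds. A pair tolerated in one genotype can fail in another.
2. Wash the cells and adjust them to about OD 0.5. Washing removes nutrients carried over from LB.
3. Spot tenfold dilutions on LB, M9 glucose and M9 glucose with tryptophan. This is the decisive comparison. Failure of only the double on M9 implicates the combination, and rescue by tryptophan places the defect in that pathway.
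4. If tryptophan does not rescue growth but a full amino acid mixture does, omit each amino acid in turn. Then confirm that the required ones suffice together, since there may be several requirements.
5. Grow a small liquid M9 culture and calculate doublings as log2(final OD / starting OD). Redilute into fresh M9 and check that growth continues, because stored nutrients might support one or two doublings.
6. Confirm any defect in independent isolates, since a stray mutation acquired during construction could look the same.
7. If the pair fails, work with separate single-tagged strains, or move or change a tag and repeat these steps. Adding tryptophan would give you biomass, but the pathway in those cells would still be defective.

Scale up once the double-tagged strain keeps pace with its controls without tryptophan in both backgrounds.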